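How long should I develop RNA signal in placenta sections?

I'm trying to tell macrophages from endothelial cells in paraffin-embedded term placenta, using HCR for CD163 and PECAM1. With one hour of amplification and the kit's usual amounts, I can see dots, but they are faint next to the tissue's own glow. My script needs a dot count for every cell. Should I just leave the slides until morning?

Yes, but change the amount of hairpin too. Time and concentration are separate settings, and extending only the time can give you brighter dots along with false ones. The likely reason is that surplus hairpins lodge in tissue or start polymerizing without an initiator. Your script would count those products as RNA.

Try dropping each hairpin from 60 nM to 6 nM and amplifying for 12 to 16 hours in the dark at room temperature. That works out to 0.2 µL of 3 µM stock per 100 µL, so make at least 500 µL to pipette accurately. Snap-cool the hairpins separately as usual.

This dose has been used in placenta, but how much it improves on 60 nM hasn't been established. Check on consecutive sections at 6, 20 and 60 nM, with and without probes. The probe-free slides tell you how many false calls each dose gives, and an extra slide without hairpins shows what the tissue itself contributes. Go with the most dilute mix that still picks out vessel linings and villous macrophages.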